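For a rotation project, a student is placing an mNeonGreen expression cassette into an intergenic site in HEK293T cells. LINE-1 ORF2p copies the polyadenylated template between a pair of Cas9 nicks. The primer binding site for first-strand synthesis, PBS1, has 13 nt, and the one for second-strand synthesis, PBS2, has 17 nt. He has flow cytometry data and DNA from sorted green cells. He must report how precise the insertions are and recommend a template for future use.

Question 1. How should he measure precision, and what should he anticipate?

Green fluorescence shows only that the payload is expressed, which also happens with faulty junctions. He should amplify and sequence each junction separately from independent experiments. His gel cuts and analysis windows must retain insertions of tens of bases and deletions of 40–80 bp, since a tight cut would inflate the score. For each junction, accuracy equals indel-free reads divided by all quality-passing reads. He should be prepared for about 50% at PBS1 even with more than 95% at PBS2. Averaging them would hide the weak end.

Question 2. Why would a perfectly complementary PBS1 fail, and how could he tell?

ORF2p preferentially binds poly(A) and can extend mismatched primers. The genomic flap therefore appears able to prime on the tail, and he should not assume that this requires a T-rich flap. He should compare the most abundant faulty alleles with the RNA from end to end. A start on the tail adds the segment lying between PBS1 and the tail, often with an A/T run or a second copy of PBS1. Deletions need a separate count because they may arise differently.

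Question 3. Which template should he recommend?

He should build one with both sites near 30 nt, since this is the change most likely to help. It can raise clean PBS1 reads to around 80% while preserving the insertion rate, whereas 50 nt sites can lower that rate. If errors unrelated to the tail remain, he should test other guides. After any redesign, he must sequence both junctions again, because payload deletions can appear beside PBS2, and confirm the full insert with spanning long reads.

Tail priming is an inference, and the length advice rests on little evidence, with the two sites never varied separately. His final choice should follow the accuracy and insertion rate he measures at his own locus.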